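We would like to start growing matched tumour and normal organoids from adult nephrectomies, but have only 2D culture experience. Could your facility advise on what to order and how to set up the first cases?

I'd start with dome cultures in separate tumour and normal media made from one base, and practise on normal cortex from two or three cases. Normal kidney grows readily, whereas tumour lines may initially establish in half of cases or fewer.

1. Arrange consent and fresh collection with pathology. Request roughly 0.5 to 1 cm³ each of viable tumour and distant cortex, in separate tubes of cold medium. Freeze and fix a little of each for reference.

2. Order growth factor reduced Matrigel or BME from one lot, 24-well suspension plates, collagenase, DNase I, TrypLE, red cell lysis buffer, 100 µm strainers, Y-27632 and freezing medium.

3. For the base, buy Advanced DMEM/F12, HEPES, GlutaMAX, B27 and Primocin. Supplement with 1.25 mM N-acetylcysteine and 50 ng/mL EGF, which most renal carcinomas need. For normal kidney, add 100 ng/mL FGF10, 0.5 to 5 µM A83-01 and 10% R-spondin 1 conditioned medium. Recombinant R-spondin costs more but is simpler for a small pilot. For tumours, add 10 mM nicotinamide and 10 µM SB202190 instead. They generally grow without the other three, and A83-01 and R-spondin help contaminating normal cells.

4. Process the same day, or hold overnight at 4°C if necessary. Mince and digest at 37°C in 1 mg/mL collagenase with DNase for 20 to 45 minutes, stopping at small clusters. Strain, wash and lyse red cells if needed.

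5. Resuspend in at least 70% cold matrix and plate 30 to 40 µL domes containing roughly 10,000 to 20,000 cells. Set upside down at 37°C for 20 minutes, then add 500 µL medium with 10 µM Y-27632.

6. Feed every two to three days. Split normal cultures about 1:3 after one to two weeks, and tumours 1:2 when ready. Freeze early stocks and test for mycoplasma.

The main trap is normal cells overtaking the tumour culture. The leaner medium may not prevent this, so check for the patient's mutations or copy number changes by passage two or three. On your first cases, grow both tissues in both media to see whether it favours your tumours. If you need immune cells and stroma, short-term air-liquid interface culture is a better choice.

Before the first case, practise making empty domes. Thaw matrix overnight on ice and prewarm the plates so the drops hold their shape.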